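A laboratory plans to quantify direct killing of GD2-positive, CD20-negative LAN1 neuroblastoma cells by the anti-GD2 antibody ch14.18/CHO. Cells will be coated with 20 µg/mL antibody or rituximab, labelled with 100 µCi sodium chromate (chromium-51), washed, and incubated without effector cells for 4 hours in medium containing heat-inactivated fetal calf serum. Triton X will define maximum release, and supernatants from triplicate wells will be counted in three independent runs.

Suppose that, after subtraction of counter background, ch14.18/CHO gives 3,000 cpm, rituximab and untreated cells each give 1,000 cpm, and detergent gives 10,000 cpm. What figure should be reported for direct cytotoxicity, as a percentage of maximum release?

Let's start with what the counter sees, which is chromium-51 in the supernatant. Living cells retain most of their label, and cells with damaged membranes release it. If the antibody did nothing, we would expect about 1,000 cpm, just as we see with untreated cells and rituximab. That baseline is a comfortable 10% of maximum, and the rituximab result shows that adding a nonbinding IgG1 does not raise it.

What else could supply the extra 2,000 cpm? Complement is an obvious candidate, but the serum is heat-inactivated, and there are no effector cells. Anti-GD2 might also detach cells, letting us collect intact labelled ones with the supernatant. We would need to carry over roughly a fifth of the cells to explain the whole difference, which is unlikely with the usual spin before sampling.

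Could the order of the steps hide something? We coat before labelling, so cells killed very early could label poorly or lose their chromium in the washes. That would tend to make us underestimate total killing, and it means our figure describes the four hours after washing. It also makes the detergent maximum best taken from identically coated cells. Even a 10% difference in that maximum would shift the answer by only two or three percentage points, and nothing given suggests a larger mismatch.

Now we subtract spontaneous release from both the antibody and detergent values, giving (3,000 − 1,000) divided by (10,000 − 1,000), or 2,000 over 9,000. The raw ratio of 30% would wrongly credit the antibody with spontaneous leakage. We should report about 22% specific lysis for ch14.18/CHO at 20 µg/mL over four hours, against 0% for rituximab, stating that it is a percentage of maximum release corrected for spontaneous release.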